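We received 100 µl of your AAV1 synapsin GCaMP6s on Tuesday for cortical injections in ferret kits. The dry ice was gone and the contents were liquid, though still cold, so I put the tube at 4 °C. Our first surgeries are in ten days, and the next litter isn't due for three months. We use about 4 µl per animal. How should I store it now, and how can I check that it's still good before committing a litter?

Keep it at 4 °C for these surgeries. It is very likely fine, since AAV tolerates a single thaw and a few weeks in the fridge with little loss. Ten days is just enough for a useful test if you inject now.

1. Mix gently, spin briefly, and set aside what this litter needs, allowing 4 µl per kit plus about 25% for losses and a few microliters for testing. Keep it undiluted and tightly capped.

2. Divide the remainder into 5 to 10 µl aliquots in sterile low-binding tubes and freeze at −80 °C today. One more freeze is a safer bet than three months in the fridge. Avoid −20 °C, and thaw each aliquot only once.

3. Inject cortex in two mice today or tomorrow, if your protocol allows, using 200 to 300 nl per site at your planned dilution. If you have a proven lot, put it in the other hemisphere.

4. Section them at seven or eight days. Clear native fluorescence in neurons around the site is enough to go ahead. Expression takes two to three weeks to build and GCaMP6s is dim at rest, so stain with anti-GFP if it looks faint. Plenty of stained neurons is also reassuring, whereas almost none around a confirmed track in both mice means you should switch stock.

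If mice aren't available, add about 1 µl to a well of cultured neurons and look after five to seven days. HEK cells are a poor test because the synapsin promoter is weak in them, and qPCR counts genomes without establishing infectivity. If neither test is possible, I would still use it, given that it arrived cold.

Please send us the lot number and surgery date now, so we can discuss a backup while there is still time to ship one. A result on day eight would leave very little room.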